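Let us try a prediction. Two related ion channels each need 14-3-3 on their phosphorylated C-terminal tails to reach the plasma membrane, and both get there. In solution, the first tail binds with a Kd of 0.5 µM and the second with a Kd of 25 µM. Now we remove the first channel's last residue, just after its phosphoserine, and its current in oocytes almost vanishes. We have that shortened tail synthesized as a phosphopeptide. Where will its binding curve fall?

It will probably fall between the other two. Take its own parent's value, multiply by about 3 to 25, and you get roughly 1.5 to 13 µM. The channel that fails may well have a tighter tail than one that works.

Many of you placed it last, because you read current as affinity. But the oocyte has to phosphorylate the tail first, and the kinase also recognizes residues beside the serine. The share of tails occupied is the phosphorylated fraction times P/(Kd + P), where P is the available 14-3-3. Cut each factor to a third and only a ninth remains. In our tube, the chemist has restored the first factor to one.

So make two measurements. Titrate 10 nM labelled phosphopeptide with up to 100 µM gamma, since sigma alone could miss the interaction. Then compare phosphorylation, keeping the kinase reaction brief so that the slower substrate cannot catch up. Few tails support the multiplier I gave you, so let your fitted curve have the final word.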